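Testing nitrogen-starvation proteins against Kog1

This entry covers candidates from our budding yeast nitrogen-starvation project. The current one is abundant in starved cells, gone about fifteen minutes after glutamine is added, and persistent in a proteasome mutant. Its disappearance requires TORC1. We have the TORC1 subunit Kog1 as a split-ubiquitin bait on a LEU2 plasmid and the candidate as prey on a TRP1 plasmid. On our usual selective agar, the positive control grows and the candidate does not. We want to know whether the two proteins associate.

A two-hybrid colony forms only if both partners are present while the cells feed and divide. Feeding destroys this prey, so ordinary agar can give a blank even if it binds. Put a proteasome inhibitor in the agar before trying rapamycin. A rapamycin dose that protects the prey can arrest growth, a dose that permits colonies may leave degradation running, and either perturbs the bait complex.

1. Autoclave synthetic dextrose agar in three versions: −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade. The first checks growth. The others test each reporter separately, since requiring both can conceal weak binding.
2. Make 15 mM MG-132 in DMSO (7.1 mg/mL). This drug acts after the kinase, so even phosphorylated prey can accumulate.
3. Cool the agar to about 55°C, then add 5 mL of stock and 0.3 mL of 10% SDS per liter. **The plates now contain 75 µM MG-132, 0.003% SDS and 0.5% DMSO.** Never omit the SDS, because our standard strain admits little drug without it.
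4. Pour a second set with only DMSO and SDS, to isolate the drug's effect.
5. On every plate, spot tenfold dilutions from an OD600 of 1 of the bait with the candidate, a positive prey and a negative prey. Dilution exposes differences that dense spots hide.
6. Read after three days at 30°C. Score an interaction if the candidate outgrows the negative control on the same selective plate and grows comparably on −Leu/−Trp. Drug dependence is consistent with degradation having hidden binding.
7. If controls struggle, consult the drug-free set and reduce MG-132 if it is responsible. The recipe has little validation and is not optimized.
8. Before accepting a negative, check by immunoblot that treatment raised the prey's level. It should not fix vacuolar turnover, poor expression or a misoriented fusion.
9. Support positives with an in vitro binding or kinase assay, because MG-132 stabilizes many proteins.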